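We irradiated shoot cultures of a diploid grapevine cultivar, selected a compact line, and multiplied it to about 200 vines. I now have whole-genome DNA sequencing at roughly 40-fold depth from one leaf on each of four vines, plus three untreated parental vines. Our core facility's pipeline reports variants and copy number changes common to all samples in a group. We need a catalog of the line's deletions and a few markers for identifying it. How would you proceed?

Ask the facility for the results from each vine before any group filter. Irradiation affects the cells of a shoot differently, and multiplication distributes their descendants unevenly among plants and organs. One leaf lacking a deletion would remove it from the common list, even if most of your 200 vines carry it. Merging reads would dilute the signal too.

1. Build a baseline of sites heterozygous in all three parental vines, starting with depth above 10 and more than five reads per allele.

2. Compare each treated vine with that baseline separately. Plot allele fraction and normalized depth along every chromosome, examining short consecutive runs as well as broad windows. Agreement among neighboring sites is your evidence.

3. Set the background from comparisons among the parental vines. Differences among treated vines may be real mutations.

4. Allow intermediate values. With one copy deleted in a proportion f of cells, the affected allele has expected fraction (1−f)/(2−f), and relative depth is 1−f/2. A deletion in half the cells thus gives 1/3 and 0.75. Allele loss at normal depth suggests a copy-neutral event.

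5. Label regions as shared or specific to a sample, and carry both kinds forward.

6. Design assays for a couple of informative sites per region, and resolve doubtful copy numbers by digital PCR. Genotype several dozen vines with parental controls, since four leaves cannot establish prevalence.

7. Test roots, stems and leaves from the same vines. A loss may be nearly complete in one organ and partial or absent in another.

8. Make the identification markers a separate list. Here, require point mutations present in all four vines and absent from the parent and related cultivars, then validate them in other vines.

Report each deletion with its frequency and the tissues carrying it. Even a very common deletion is not thereby shown to cause compact growth.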